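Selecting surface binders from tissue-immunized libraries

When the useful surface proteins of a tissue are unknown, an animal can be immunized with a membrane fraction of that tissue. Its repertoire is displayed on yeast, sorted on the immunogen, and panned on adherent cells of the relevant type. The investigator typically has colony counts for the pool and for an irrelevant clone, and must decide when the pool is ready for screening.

These counts leave an ambiguity. Extracellular matrix can survive membrane fractionation and is also deposited by cultured cells. A pool consisting mainly of matrix binders can therefore appear to enrich successfully.

The remedy is to precede every selection, including the first, with subtraction on matrix produced by the target cells. Plastic and collagen lack most of its antigens.

Cultures at 90% confluence are maintained for 4–6 days with 500 kDa dextran sulfate at a tolerated concentration. They are briefly decellularized with 0.5% Triton X-100 and 20 mM ammonium hydroxide, rinsed, and checked for retained matrix. Induced yeast are rocked on blocked matrix for two hours at 4°C in PBS with 1% BSA. Unbound yeast then receive the same incubation on live cells, and only those remaining after three washes are propagated.

Recovery on each substrate equals yeast recovered divided by yeast applied. Screening begins when the cell-to-matrix recovery ratio is well above one and cell recovery clearly exceeds the control.

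The separate contribution of subtraction has not been established, although a parallel unsubtracted selection would reveal it. The step is unnecessary when matrix binding is at background or is itself the goal.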